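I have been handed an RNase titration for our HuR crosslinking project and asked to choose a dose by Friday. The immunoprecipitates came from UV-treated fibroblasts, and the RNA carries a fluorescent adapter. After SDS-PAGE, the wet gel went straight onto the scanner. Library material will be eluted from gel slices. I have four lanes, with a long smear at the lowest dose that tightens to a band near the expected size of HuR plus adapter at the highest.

Do I need to compare membranes first? That would matter if these smears were on nitrocellulose, where non-crosslinked RNA can linger and inflate the signal by an amount that depends on the product. But I am looking at the gel itself, and the libraries will come from gel slices. No membrane touches either.

I will read the titration normally. I will use the high-dose band to locate the complex, then choose the intermediate dose that leaves a strong smear just above it, where fragments should be long enough to map.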